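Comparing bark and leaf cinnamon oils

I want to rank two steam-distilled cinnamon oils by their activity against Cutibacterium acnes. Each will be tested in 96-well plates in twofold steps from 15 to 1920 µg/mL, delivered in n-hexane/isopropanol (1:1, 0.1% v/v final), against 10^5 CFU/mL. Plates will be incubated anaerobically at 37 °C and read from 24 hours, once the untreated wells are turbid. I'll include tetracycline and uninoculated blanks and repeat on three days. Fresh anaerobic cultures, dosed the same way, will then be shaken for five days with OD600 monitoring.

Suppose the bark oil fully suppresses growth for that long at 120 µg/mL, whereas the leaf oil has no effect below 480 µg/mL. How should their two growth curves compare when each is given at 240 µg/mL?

The bark oil curve should stay flat near its starting OD600 for all five days, while the leaf oil curve should rise like that of an untreated culture, with a similar lag, growth rate and final density.

At 240 µg/mL, the bark oil is at twice a concentration that already suppresses growth for the whole period. The leaf oil is at half the lowest concentration at which it could have any effect, so you should not expect partial inhibition. C. acnes grows slowly, and 10^5 CFU/mL is well below what OD600 can detect, so both curves may look flat for roughly the first day or two. They will separate once the leaf oil culture becomes turbid.

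Essential oils are volatile, so one might wonder whether five days of shaking would remove enough bark oil to allow late growth. However, your premise is that 120 µg/mL holds for that long, which already allows for such losses, and starting with twice as much only adds margin. The solvent cannot explain the gap either, since both cultures receive the same low 0.1% v/v.

The bark oil therefore ranks as the more active, with at least a fourfold advantage in the concentration needed to suppress growth. By day five, you should have a bark oil culture with no visible growth beside a clearly turbid leaf oil culture.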